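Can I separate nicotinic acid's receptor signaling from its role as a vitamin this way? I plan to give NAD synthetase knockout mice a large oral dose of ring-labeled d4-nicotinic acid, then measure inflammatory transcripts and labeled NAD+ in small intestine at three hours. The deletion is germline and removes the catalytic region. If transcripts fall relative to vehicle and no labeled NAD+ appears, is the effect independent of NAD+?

**Best answer:** Many would ask about residual synthetase activity, but your deletion excludes it.

The weak point is that you would eliminate a process because one optional sign of it is absent. Whenever detection takes something beyond the activity itself, true positives get discarded. Some amino-acid-activating enzymes look dead in an isotope assay, probably because it needs their reaction to run backwards and they mostly run forwards.

Your assay needs the dosed ring to end up in NAD+. Synthesis that fails this requirement would go unseen, and you might credit a receptor with a metabolic effect.

In knockout intestine, nicotinic acid can indeed raise unlabeled NAD+. BST1 probably trades the labeled base of nicotinic acid riboside for endogenous nicotinamide, making nicotinamide riboside and bypassing your deletion. Measure absolute unlabeled and total NAD+ per tissue mass, and subtract the knockout vehicle means, with confidence intervals. If the total rises, this experiment cannot establish independence. Then look in the same extracts for increased labeled nicotinic acid riboside and unlabeled nicotinamide riboside, which would point to exchange.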